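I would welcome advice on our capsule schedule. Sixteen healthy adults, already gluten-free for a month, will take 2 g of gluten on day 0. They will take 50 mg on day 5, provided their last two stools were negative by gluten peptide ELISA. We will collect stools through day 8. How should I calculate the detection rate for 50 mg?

Give the 50 mg first, and allow about four days before the 2 g. Then count the fraction of participants positive 0.5–3 days after the small dose.

After 2 g, stools can go negative for days and turn positive again a week or more after dosing, at concentrations typical of 50 mg. Your current schedule would leave every positive after the small dose indeterminate.

If the order is fixed, wait longer than a week and also require negatives. Two weeks is cautious but untested, so check it in volunteers given only 2 g.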